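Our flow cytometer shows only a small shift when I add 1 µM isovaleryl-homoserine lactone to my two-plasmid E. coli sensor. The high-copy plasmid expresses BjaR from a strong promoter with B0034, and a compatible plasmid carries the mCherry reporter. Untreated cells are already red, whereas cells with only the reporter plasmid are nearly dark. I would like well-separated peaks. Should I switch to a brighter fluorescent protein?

A brighter protein would shift both peaks. You probably have surplus BjaR, which activates without ligand and can limit induced output. Cut its translation about a hundredfold by replacing B0034 with B0033, and also try adding an inefficient start codon. Leave mCherry alone. The off peak should fall, and the on peak may rise. Since the gain varies by system, titrate all three versions and compare autofluorescence-corrected medians. Expect a higher half-maximal concentration, and keep the best-separated design for which that value stays below roughly 50 to 100 nM.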